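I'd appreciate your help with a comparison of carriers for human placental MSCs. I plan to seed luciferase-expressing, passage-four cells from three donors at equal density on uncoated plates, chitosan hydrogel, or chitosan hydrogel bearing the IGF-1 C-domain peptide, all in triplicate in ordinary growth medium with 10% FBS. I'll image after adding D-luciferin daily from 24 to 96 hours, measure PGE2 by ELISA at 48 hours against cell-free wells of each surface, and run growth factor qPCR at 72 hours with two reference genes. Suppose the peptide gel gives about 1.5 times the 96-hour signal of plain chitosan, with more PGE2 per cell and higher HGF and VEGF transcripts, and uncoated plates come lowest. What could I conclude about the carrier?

You could conclude that the peptide-bearing gel is the best of the three carriers in culture. It supports a larger viable cell population by 96 hours, with more PGE2 per cell and higher HGF and VEGF transcript levels, provided the pattern holds across the three donors.

The comparison with plain chitosan is the informative one, because the gels share their base material, medium and seeding density. The IGF-1 in the serum is common to both, so the extra benefit belongs to the peptide modification. Luciferase output reflects viable, metabolically active cells, and your daily readings will show how the gap develops. A difference already present at 24 hours that then stays proportional suggests better attachment or early survival, while a widening ratio suggests faster net growth. The cell-free wells account for ELISA background from the medium and surfaces, and the per-cell and reference-gene normalisations show that the other gains go beyond simply having more cells.

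You might wonder whether the gel turns the cells into something other than MSCs. To alter your conclusion, it would have to drive substantial differentiation within four days, and do so more on one chitosan gel than the other. That is unlikely for passage-four cells in ordinary growth medium, since differentiation generally takes induction medium and one to three weeks. Changes in shape or secretion are normal MSC responses to a substrate, and PGE2, HGF and VEGF are characteristic MSC products, so I would not hold up the comparison over this.

Average the triplicates within each donor and report the three paired effects, since your biological sample size is three. You can then say that adding the IGF-1 C-domain peptide raises the viable-cell signal by about 50% over chitosan alone and enhances these paracrine markers in vitro, making it the carrier to take forward to transplantation studies.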